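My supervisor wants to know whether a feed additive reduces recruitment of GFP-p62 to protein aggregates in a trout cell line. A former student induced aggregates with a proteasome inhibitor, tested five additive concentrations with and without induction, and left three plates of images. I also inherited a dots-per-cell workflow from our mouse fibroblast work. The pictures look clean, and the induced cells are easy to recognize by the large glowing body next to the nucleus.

That single body makes me doubt the mouse workflow. Going from no dots to one will make induction look well measured. But if the additive only reduces the p62 arriving there, the answer will stay at one, and I could wrongly call it inactive.

My main outputs should be total p62-positive area per cell and an enrichment ratio, meaning average GFP in the bodies over average GFP elsewhere in the same cytoplasm. Dividing helps stop high expressers from passing as strong recruiters. I must raise any size ceiling that drops large bodies. I also need the share of cells without one, since their area is zero and their ratio can't be calculated.

I'll lock those settings using the controls, then plot both outputs and dot number against concentration, plate by plate. Cell numbers will flag toxicity. An independent aggregate stain would help show whether the aggregate itself has changed size.

I know of no validation in fish cells, so I'll request a time course and a milder induction, which should score somewhere in between.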